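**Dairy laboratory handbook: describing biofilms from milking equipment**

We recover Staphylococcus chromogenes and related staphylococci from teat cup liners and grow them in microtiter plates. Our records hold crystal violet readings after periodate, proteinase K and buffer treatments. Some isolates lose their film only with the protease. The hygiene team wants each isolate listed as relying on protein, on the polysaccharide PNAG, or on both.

These readings come from whatever stays attached, so a polymer that is chemically altered but still holds goes unnoticed. In S. epidermidis, periodate can leave PNAG-dependent films in place, probably because the backbone survives, even when a positive control detaches. Findings vary by laboratory, with some seeing no resistance, and may not extend to our species.

1. Incubate washed films with 20 µg/ml dispersin B for 30 minutes at 30°C. This step matters most, because the enzyme cleaves PNAG directly.
2. Give separate wells 100 µg/ml proteinase K for two hours at 37°C, because both polymers may be needed.
3. Include matched buffers and known PNAG-dependent and PNAG-independent strains, so that real detachment is recognizable. Calculate 100 × (1 − treated/control) from blank-corrected replicates.
4. Dot blot extracts with anti-PNAG antibody, because carrying ica does not prove production.
5. Score dispersin B sensitivity as PNAG-dependent, or mixed if protease also works. Call protease-only isolates PNAG-independent only with a negative blot.
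6. Repeat periodate alongside, because blot-positive films that resist it but yield to dispersin B reveal whether our old records missed PNAG.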